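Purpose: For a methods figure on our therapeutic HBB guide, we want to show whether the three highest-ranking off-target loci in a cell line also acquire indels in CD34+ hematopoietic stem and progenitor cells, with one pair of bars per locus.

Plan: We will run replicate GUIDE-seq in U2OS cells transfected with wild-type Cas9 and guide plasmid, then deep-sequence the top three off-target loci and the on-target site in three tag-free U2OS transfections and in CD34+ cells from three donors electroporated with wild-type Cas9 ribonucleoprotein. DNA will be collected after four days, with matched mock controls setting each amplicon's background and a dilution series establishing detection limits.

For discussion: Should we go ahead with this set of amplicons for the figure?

Our U2OS cells will make Cas9 and guide from plasmid for days, whereas the CD34+ cells get a pulse of ribonucleoprotein that is largely gone within a day or two. Longer exposure gives weak sites more chances to be cut, so we should expect taller off-target bars in U2OS even if cell identity plays no part. That would undermine a claim that progenitors are intrinsically less prone to off-target editing. Our figure only asks whether loci found in the line also acquire indels in CD34+ cells, though, and for that it makes sense to nominate sites under permissive conditions and test them with therapeutic delivery.

Choosing the top three in U2OS also favours sites that are accessible there, and chromatin or donor variants could put another site first in progenitors. These amplicons therefore cannot establish the guide's overall safety, but they are exactly the loci our stated purpose concerns. Replicate GUIDE-seq makes a chance ranking less likely, and measuring indels in fresh, tag-free transfections keeps both tag integration and lucky discovery counts out of the plotted values.

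An empty CD34+ bar is the result most open to misreading. It could reflect poor electroporation, but the on-target amplicon would reveal that in each donor. It could reflect an insensitive assay, but the dilution series tells us how much editing we could have missed. Conversely, sequencing errors or an inherited indel could mimic editing, and the matched mocks would expose either. A rare variant that destroys a site is unlikely to be shared by all three donors. The two cell types also repair breaks at different speeds, but four days should allow most indels to form in both.

We can be fairly confident that each pair of bars will answer the question, showing either editing above background or none detected down to a known limit. We should go ahead with these three off-target amplicons and the on-target site, labelling the bars with delivery method as well as cell type so that readers do not attribute the gap in height to the cells alone.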